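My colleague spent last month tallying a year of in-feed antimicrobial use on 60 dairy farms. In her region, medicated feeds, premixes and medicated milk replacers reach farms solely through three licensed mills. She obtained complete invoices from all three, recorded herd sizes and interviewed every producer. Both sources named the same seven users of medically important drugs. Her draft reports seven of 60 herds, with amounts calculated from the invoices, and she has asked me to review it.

Mill invoices are complete only to the extent that the drugs pass through mills. Where veterinarians sell premixes directly, those sales escape the invoices and may go unmentioned in interviews, so even a perfectly agreed count needs checking against veterinary prescriptions and sales. Here, however, the three mills are the only suppliers, and she has the records of all three. Anything a veterinarian prescribed and a farmer bought is already in her data. Her approach is sound, and I would finish it in the ordinary way.

1. Link each invoice to its herd and interview, and count the herds with a purchase or reported use. For medically important drugs, that gives seven of 60, or about 12%.

2. Convert each delivery to grams of active drug by multiplying kilograms of feed by the concentration in mg/kg and dividing by 1000.

3. If a line lacks a quantity, estimate it as animals × days treated × daily intake. Allow 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight. Confirm with the producer that the days are actual feeding days, and whether the animal number means those on hand or those reared over a year.

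4. Prorate deliveries that straddle the start or end of the study, then divide the amounts by cow-years.

5. Where interviews supply quantities, compare them with the invoices using Lin's concordance coefficient and Bland–Altman plots. Examine medically important drugs on their own, since ionophores usually swamp the total.

6. Describe the invoiced amounts as purchased, because a delivery does not show that all the feed was eaten.

Her methods section should mention the region's supply arrangement so that readers can see the coverage is complete. She has no need to collect clinic sales records, and the count of seven can stand.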